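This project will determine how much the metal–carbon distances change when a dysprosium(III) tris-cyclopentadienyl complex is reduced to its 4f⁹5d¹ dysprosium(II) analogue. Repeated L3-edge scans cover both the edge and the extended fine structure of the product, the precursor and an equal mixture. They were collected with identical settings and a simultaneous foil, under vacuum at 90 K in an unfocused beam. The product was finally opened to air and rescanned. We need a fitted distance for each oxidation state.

We will establish which scans represent dysprosium(II) before fitting distances, because oxidized material would bias the fitted average. The white line, or main peak, cannot settle this alone. A diffuse 5d electron lowers it by only 0.2–1 eV, so even intact material resembles the precursor.

1. We will align every scan using the foil, normalize consistently and place all spectra on one energy grid.

2. We will compute d²μ/dE², applying to every spectrum the lightest smoothing that makes the precursor's rising-edge shoulder reproducible between scans.

3. We will locate the corresponding minimum about 2–3 eV below the precursor's white-line maximum, keeping it distinct from the white line's own minimum. We will confirm that the mixture shows it in weakened form. If it cannot be seen there, its absence from the product will be inconclusive.

4. The deciding criterion is loss of this minimum. We will classify the product as predominantly divalent only if it lacks the feature while both references show it at comparable noise. A weakened minimum will count as trivalent contamination.

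5. We will compare early and late scans before merging, and exclude those affected by ingrowth. If the earliest scans are contaminated, we will need a fresh sample.

6. For support, we will check that the product's maximum, where dμ/dE = 0, lies slightly below the precursor's and moves to the trivalent position after air exposure. We will also check whether the shoulder appears, although decomposition products need not resemble the precursor.

7. We will fit the extended fine structure of the accepted scans and the precursor over matching ranges, and report the distance change with its uncertainty.

The screen has no established detection limit, so minor contamination could still affect the distance. We will quote no purity without a mixture series. Any UV-vis comparison will use material never exposed to air and serve only as semiquantitative corroboration.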